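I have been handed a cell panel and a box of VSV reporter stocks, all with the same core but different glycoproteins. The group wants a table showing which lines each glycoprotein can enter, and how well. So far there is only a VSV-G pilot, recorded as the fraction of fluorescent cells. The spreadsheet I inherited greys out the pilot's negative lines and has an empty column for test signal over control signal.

What does a grey row actually tell me? Fluorescence needs both entry and a working core. A line might exclude VSV-G yet readily admit another glycoprotein, so dropping it could lose a real positive. The ratio has the same flaw, since it rises wherever VSV-G enters poorly. I will restore the rows and delete that column.

First, every envelope goes on every line, with equal cell numbers. If there are few test envelopes, I will add another broadly active control that uses a different receptor. Each line gets its own detection threshold from replicate background wells, containing dose-matched envelope-free particles if the system is single-cycle.

Next comes the decision that matters most. Reproducible signal from any envelope, even a test envelope, qualifies a line. The core evidently works there, so failures with other validated stocks point to entry. Lines with no signal at all remain unresolved. More failures with unrelated envelopes make a later block likelier, but I would need an independent entry assay to locate it.

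Before scoring, I will reread negatives at around 72 hours in case they are slow, and repeat saturated wells at a tenth of the dose, or less if necessary. Where just one envelope works, I will check specificity by antibody blocking or receptor knockdown.

I will then turn each positive fraction p into m = −ln(1 − p) and calculate T = (m − m_background)/v, with v the stock volume. The table will hold log10(T_line/T_reference), using the same stock on a fixed susceptible line. Undetected entry becomes an upper bound, and VSV-G gets an ordinary column.

That score is only a convention. The reasoning also rests on few resistant lines, with blocks inferred using replicating VSV, so my confirmations matter. The caption must say that entry does not establish replication of the parent virus.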